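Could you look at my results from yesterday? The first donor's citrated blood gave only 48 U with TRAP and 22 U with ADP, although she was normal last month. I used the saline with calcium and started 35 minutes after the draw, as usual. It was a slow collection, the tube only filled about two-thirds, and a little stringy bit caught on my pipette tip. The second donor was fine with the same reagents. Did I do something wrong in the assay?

Probably not. The most likely explanation is that the first sample had started to clot during the slow collection. The stringy bit was almost certainly fibrin, and even a small clot removes platelets and leaves others partly spent, lowering both TRAP and ADP responses.

The short fill would have added to this. At two-thirds full, the tube has about 50% more citrate relative to blood than intended, so your usual calcium addition leaves less free calcium, which particularly affects ADP. The second donor's normal results argue against a reagent or instrument fault, and 35 minutes is a suitable resting time.

I would record both results as invalid because of an underfilled, clotted specimen. They say nothing reliable about her platelets, and neither rerunning that tube nor adding calcium would rescue them. For the repeat, I would do the following.

- Use a fresh site, preferably the other arm, with a 21-gauge needle and minimal tourniquet time. Start again if the flow is poor.
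- Draw a discard tube first, especially with a butterfly set, since air in the tubing causes underfilling.
- Fill the citrate tube to the mark, rejecting anything below 90%, and immediately invert it gently three or four times. Take a spare if you can.
- Rest it at room temperature for your usual time, check for strands, and run the assay unchanged.
- Take an EDTA tube for a platelet count, and ask about recent medicines, supplements and illness.

A normal result on a clean draw settles it. If she is still low, check the count first, because impedance responses tend to fall with counts below about 150 × 10^9/L. Aspirin or ibuprofen alone would not usually reduce TRAP that much. With a normal count and no drug explanation, persistently low responses would justify light transmission aggregometry and a word with the clinician responsible for your donors.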